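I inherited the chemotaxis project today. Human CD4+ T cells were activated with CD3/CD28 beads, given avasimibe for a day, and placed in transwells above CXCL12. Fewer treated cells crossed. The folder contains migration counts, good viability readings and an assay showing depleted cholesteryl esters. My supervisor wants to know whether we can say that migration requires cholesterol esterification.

The ester assay tells me that the drug reached SOAT, but what else did it do? In activated CD4+ cells it also suppresses glucosylceramide synthase (GCS), which could explain the whole defect. That evidence is slim and doesn't cover migration, so I need my own comparison.

The transwells come first. I'll split each donor's cells among vehicle, avasimibe, pactimibe and eliglustat, keeping doses non-toxic and ester loss similar for the two SOAT drugs. Pactimibe spares GCS, so if it alone copies the defect without shifting sphingolipids, I'll favour SOAT. If only the selective GCS inhibitor eliglustat copies it, I'll favour GCS. If both do, both may matter.

Alongside esters and free cholesterol, I need plasma membrane hexosylceramide and ceramide. I'll divide each donor's treated hexosylceramide/ceramide ratio by their vehicle ratio. Values consistently under one would suggest a GCS block, which I'll check by NBD-C6-ceramide conversion in lysates.

Our D-PDMP can benchmark those lipids, but its off-target effects make a migration match inconclusive. For now, I'll write "avasimibe reduces migration" and mention GCS as an alternative.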